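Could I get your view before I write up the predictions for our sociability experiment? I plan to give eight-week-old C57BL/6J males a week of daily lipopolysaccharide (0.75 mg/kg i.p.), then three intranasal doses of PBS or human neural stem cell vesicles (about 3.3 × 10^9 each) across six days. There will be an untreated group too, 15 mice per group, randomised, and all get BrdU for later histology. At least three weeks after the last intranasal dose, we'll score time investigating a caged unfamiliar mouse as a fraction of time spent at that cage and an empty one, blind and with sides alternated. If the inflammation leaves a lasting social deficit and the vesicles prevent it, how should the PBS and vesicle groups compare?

Let's start with what the score means. We divide time investigating the mouse by time investigating both cages, so 0.5 means indifference. Healthy C57BL/6J males usually prefer the mouse, giving roughly 0.65 to 0.75, depending on the apparatus.

Could we mistake poor movement for poor sociability? Lipopolysaccharide certainly makes mice lethargic, but that sickness resolves over days, and we are testing about four weeks after the last injection. Our measure is also a fraction, so a mouse that explores both cages a third less gets the same score. To distort it, an impairment would have to be severe enough that animals barely sampled both cages. That is unlikely this late, and we have no particular reason to expect it from the vesicles. Total investigation time, which we already collect, will show whether it happened.

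We might also wonder whether nasal dosing dulls smell, which mice rely on for social investigation. It would take lasting damage to matter, and three doses of a saline-based preparation followed by three weeks of recovery are unlikely to cause that. Both groups in our main comparison also receive the same dosing procedure, as well as the same lipopolysaccharide and BrdU.

So, if the inflammation leaves a lasting deficit and the vesicles prevent it, we predict a higher social fraction in the vesicle group than in the PBS group. As rough figures, the PBS mice should sit around 0.5 to 0.6, with weak or absent preference, and the vesicle mice around 0.65 to 0.75, close to the untreated animals. We should write the prediction as a direct difference between the vesicle and PBS groups, with the untreated group establishing the deficit and showing how complete the protection is.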